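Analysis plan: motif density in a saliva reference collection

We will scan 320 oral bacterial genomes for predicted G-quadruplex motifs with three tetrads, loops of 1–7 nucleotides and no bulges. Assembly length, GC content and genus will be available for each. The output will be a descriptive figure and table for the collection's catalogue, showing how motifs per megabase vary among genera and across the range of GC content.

We first considered whether this analysis needs randomized genomes. The choice of null matters when a genome is said to hold more motifs than expected. In oral bacteria, about four in five such calls made against genome-wide dinucleotide composition disappear when composition is preserved in 1-kb windows, so an enrichment claim would need both comparisons. Our catalogue will describe observed densities and will classify no genome as enriched. Those densities do not depend on any null, and ordinary regression on GC content serves the purpose well.

We will scan both strands of every assembly with identical settings, including one fixed rule for overlapping matches. Each count will be divided by assembly length in megabases. Genomes with no motifs will be listed separately, since zero has no logarithm. The caption will state that these are sequence predictions and do not measure folding in cells.

For the remaining genomes, we will regress log density on GC content, inspect the residuals, and publish the fitted line with points coloured by genus.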